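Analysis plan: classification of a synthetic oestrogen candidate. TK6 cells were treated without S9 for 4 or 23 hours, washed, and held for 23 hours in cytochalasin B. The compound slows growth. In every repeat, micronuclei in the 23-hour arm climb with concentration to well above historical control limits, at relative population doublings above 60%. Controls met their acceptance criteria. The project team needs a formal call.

We will analyse the existing data as usual. A 48-hour exposure matters when a growth-slowing compound such as oestradiol appears negative after one day, since recovery cannot replace continued treatment. Here the 23-hour arm already shows a clear response at acceptable toxicity, so there is no missed effect to pursue.

We will compare each concentration with its concurrent control, test for trend, and document the values exceeding historical limits. With significance confirmed, the report will read positive without metabolic activation after 23 hours. No longer treatment will be scheduled.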